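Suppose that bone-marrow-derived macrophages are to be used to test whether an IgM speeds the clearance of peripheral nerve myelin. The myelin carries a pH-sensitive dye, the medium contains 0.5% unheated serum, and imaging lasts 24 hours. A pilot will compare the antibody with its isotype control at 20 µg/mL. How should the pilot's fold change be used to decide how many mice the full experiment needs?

A sample-size calculation inherits the meaning of the effect entered into it, and this effect is a contrast between two added substances. It measures a gain over normal behaviour only if the second substance does nothing. Any inhibition by the comparator is otherwise credited to the candidate.

In microglia, control IgM can depress 24-hour myelin uptake. For macrophages this is only a suspicion, but its cost is easy to calculate. Let T, C and V be the background-subtracted signals with test antibody, control and vehicle, so that T/C = (T/V)/(C/V). A true increase of 1.2-fold, combined with a control that lowers uptake by 30%, would appear as about 1.7-fold. An experiment sized for that figure would have too few mice to establish the real gain.

The pilot therefore needs a vehicle arm, since the isotype cannot be presumed inert. Give every plate all three conditions, each with cells and myelin, in matched buffers without preservative. Use at least three independent cell preparations, and inspect C/V to learn whether the control shifts uptake in macrophages. Estimate the number of mice needed to show increased uptake from the mean and spread of log(T/V). Make a separate estimate for specificity from log(T/C), and plan for the larger of the two numbers.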